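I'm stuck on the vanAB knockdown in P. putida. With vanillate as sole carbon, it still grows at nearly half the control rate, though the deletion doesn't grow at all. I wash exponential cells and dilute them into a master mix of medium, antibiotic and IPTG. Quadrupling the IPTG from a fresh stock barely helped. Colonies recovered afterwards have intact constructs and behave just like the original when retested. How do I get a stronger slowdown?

Leave IPTG out of the master mix and add it once the cells are growing on vanillate. Inducing at inoculation can weaken the slowdown, possibly because weakly repressed cells take over without mutating, which would fit your normal retests.

Add your usual dose when ln(OD) starts rising linearly, with more than three doublings left to dilute existing VanAB. Expect little change for a doubling or two. The benefit isn't certain for vanAB, so run your current protocol and an induced non-targeting control alongside, comparing minimum growth rates in short windows before vanillate runs low.

Alternatively, pre-induce on glucose or succinate for six to eight doublings, diluting to keep them exponential. Then wash and transfer to vanillate plus IPTG at an OD600 of about 0.01, treating the control likewise.

If growth stays near half the control rate, repression itself is probably too weak. Try two or three guides against the promoter or the non-template strand early in vanA, then combine the best two. Failing that, raise dCas9 expression with a stronger promoter or ribosome binding site, checking the control for toxicity.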